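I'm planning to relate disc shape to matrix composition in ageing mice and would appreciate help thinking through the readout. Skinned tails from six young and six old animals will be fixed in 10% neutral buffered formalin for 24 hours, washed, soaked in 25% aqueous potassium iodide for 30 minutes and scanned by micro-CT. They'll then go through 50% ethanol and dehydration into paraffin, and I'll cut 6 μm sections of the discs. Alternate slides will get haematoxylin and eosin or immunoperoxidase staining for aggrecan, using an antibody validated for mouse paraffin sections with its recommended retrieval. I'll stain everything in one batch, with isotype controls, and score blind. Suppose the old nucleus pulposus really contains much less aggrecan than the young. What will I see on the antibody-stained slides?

My first question is whether the iodide soak could spoil the antigen. At 25%, potassium iodide is about 1.5 M, and iodide is mildly chaotropic, so it could disturb native proteins. Here, though, it meets tissue already cross-linked for 24 hours, and only for 30 minutes. It is also the plain salt, without the added iodine that makes Lugol's solution oxidising, and it should wash out readily in aqueous ethanol. An epitope that tolerates formalin, solvents, hot wax and retrieval is unlikely to be destroyed by that exposure.

Could the salt instead extract aggrecan? Concentrated salt can remove some proteoglycan from fresh tissue, but efficient extraction usually takes many hours in a stronger denaturant. Fixation holds much of the core protein in place, even if some glycosaminoglycan escapes. To erase a large age difference, this brief soak would have to strip most of the aggrecan from the young discs, which I think is unlikely.

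I also wonder about cutting, since no decalcification is listed. If the discs are trimmed free of bone, that matters little. If vertebrae and mineralised endplates stay in the block, they will tend to tear the sections, so I would decalcify both groups identically in EDTA after scanning. That generally preserves aggrecan staining.

I expect you to see the real difference. Assuming DAB as the chromogen, young discs should show strong brown staining in the nucleus pulposus matrix, around and beside the clustered vacuolated cells, while old discs show paler, patchier or less extensive staining. The inner annulus and endplate cartilage may stain in both groups, and isotype controls should be essentially blank. Your scores will be semiquantitative, but the scanned specimens should serve well for relating aggrecan to disc shape.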